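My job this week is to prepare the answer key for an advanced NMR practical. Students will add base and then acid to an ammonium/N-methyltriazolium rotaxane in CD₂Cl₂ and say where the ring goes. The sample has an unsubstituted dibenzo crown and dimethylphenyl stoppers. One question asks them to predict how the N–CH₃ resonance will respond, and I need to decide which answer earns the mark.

My first answer is upfield. The exception I remember involves a crown with zinc tetraphenylporphyrin attached through an amide, where successful switching takes the methyl downfield. Our crown is unsubstituted, so the group needed for that behaviour is absent. The standard answer is right for this practical.

The key will have students assign the starting spectrum, add base, and measure each change against the same reference. They should find the N–CH₃ at a lower chemical shift once the ring reaches the triazolium.

For supporting evidence, they should point to the triazolium C–H rising by roughly 1.5 ppm, the neighbouring CH₂ rising by roughly 0.7 ppm, and the CH₂ groups next to the ammonium falling by roughly 1.2 ppm. They should then add acid and show that the original pattern approximately returns, placing the ring back on the ammonium.

Nothing about this sample calls for an extra control. I will award the mark for “upfield on deprotonation”.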